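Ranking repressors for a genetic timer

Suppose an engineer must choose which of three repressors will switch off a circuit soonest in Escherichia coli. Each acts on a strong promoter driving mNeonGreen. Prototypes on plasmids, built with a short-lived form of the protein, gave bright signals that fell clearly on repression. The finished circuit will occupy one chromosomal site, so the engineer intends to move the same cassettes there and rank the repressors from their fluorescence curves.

The ranking requires a reporter that fades promptly yet remains visible, and integration changes that balance. One gene copy supplies much less protein, which proteases may destroy before it matures. Even AAV, the intermediate ssrA degradation tag, can then leave no curve to rank.

Begin instead with the nominally slow ASV tag, in a host with functional ClpXP. Because mNeonGreen responds unusually strongly to tagging, ASV already gives it a half-life of roughly an hour.

This guidance rests on limited Salmonella evidence, and experience elsewhere is mixed, so calibrate the construct. Compare it with nonfluorescent cells and an untagged reporter at the same site. Block translation in drug-sensitive cultures with chloramphenicol plus spectinomycin, and measure at ten-minute intervals for three hours. For each strain, calculate S = (fluorescence − background)/optical density. The half-life is the time taken for S(tagged)/S(untagged) to halve.

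Repeat in every growth phase the timer will encounter, and verify a known shutoff. Then rank the repressors by when their signals fall, treating differences much shorter than the half-life cautiously.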